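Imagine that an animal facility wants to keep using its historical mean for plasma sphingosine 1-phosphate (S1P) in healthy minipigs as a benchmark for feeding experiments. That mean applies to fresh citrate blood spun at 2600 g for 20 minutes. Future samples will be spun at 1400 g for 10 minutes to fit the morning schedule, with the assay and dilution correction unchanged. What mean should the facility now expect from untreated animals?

The detail that matters is the move from a long, hard spin to a moderate one. It is tempting to reason that less spinning leaves more platelets and must give more S1P. Leftover platelets can indeed raise it greatly. Yet in healthy human citrate plasma, a moderate spin that clears most of them reads slightly lower than a long, hard one. Findings vary from lab to lab, so the direction in these minipigs has to come from measurement.

Model each reading as the animal's own level, A, multiplied by a preparation effect, P, and a random error, E:

old = A × P_old × E_old

new = A × P_new × E_new

If both readings come from one blood draw, A is shared and cancels on division. Taking logarithms gives:

ln(new/old) = ln(P_new/P_old) + ln(E_new/E_old)

Across animals, the last term averages toward zero. The ratio of preparation effects is therefore estimated by:

F = exp(mean(ln(new/old)))

This requires no assumption about why the preparations differ or which reads higher. It does require paired samples and a consistent preparation, which sets the procedure:

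1. Divide fresh citrate blood from each of several minipigs between the two settings.
2. Spin without delay, remove the plasma straight away and count its platelets.
3. Store the plasma at −80 °C, and measure S1P with the same dilution correction throughout.
4. If the new setting leaves many platelets, add a 10-minute spin of the separated plasma at 15,000 g before freezing, and collect new pairs. If it leaves few, keep the single spin.
5. Calculate F from the pairs that represent the final procedure.

The facility should adopt that procedure for all future samples and use F times the historical mean as its benchmark.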